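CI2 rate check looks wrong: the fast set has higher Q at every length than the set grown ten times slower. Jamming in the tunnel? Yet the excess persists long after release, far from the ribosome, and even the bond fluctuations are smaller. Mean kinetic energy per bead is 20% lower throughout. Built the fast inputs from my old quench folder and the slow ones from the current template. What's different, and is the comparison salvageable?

Your fast set almost certainly ran colder, probably with a thermostat target inherited from the quench folder. Kinetic energy per bead scales with absolute temperature, so 20% lower means about 248 K instead of 310 K. That explains both the higher Q and the smaller bond fluctuations, whereas jamming wouldn't keep released chains cold.

Diff the inputs, including any cooling schedule and the release stage. If the targets match, check that the thermostat is actually on. Compare friction, timestep and contact strengths too.

The comparison isn't salvageable as it stands, because rate and temperature are confounded and reweighting won't recover the kinetics. Keep the slow set if its logged temperature is right, and rerun the fast set from the current template, changing only the dwell time and seeds. Its growth phase costs just a tenth as much. If Q is still higher during growth, residues may indeed be arriving faster than the chain can diffuse outward, so use the longer dwell.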